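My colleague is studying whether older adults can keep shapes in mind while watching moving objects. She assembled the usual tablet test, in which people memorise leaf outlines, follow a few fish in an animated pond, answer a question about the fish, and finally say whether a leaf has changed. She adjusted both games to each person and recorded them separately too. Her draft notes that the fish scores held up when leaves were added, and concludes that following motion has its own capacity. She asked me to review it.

The conclusion does not yet follow. The fish game is wholly contained within the wait for the leaf test, and people may give it precedence. A shared limit would then appear only as forgotten leaves. Adjusting difficulty and asking about fish first do not exclude this, and the fish answer may itself disturb memory.

The essential repair is to make the games start and finish together, with the question withheld until the end.

1. Show the leaves while rings mark five of ten identical fish. Allow about 1.2 seconds, checking that these participants can take in both.
2. Remove the rings and replace the leaves with stationary blank placeholders. Let the fish swim for several seconds, keeping all objects at least 2.5 degrees apart.
3. Stop the fish, ring one and restore the leaves, all at once. The ringed fish is a target half the time, and one leaf is new half the time.
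4. Only then ask about either fish or leaves, at random.

Solo blocks should look identical, with an instruction to disregard one set. Recalibrate swimming speed and leaf number for each person, using about 50 widely spaced and 50 near-threshold trials per game. Aim for 70% correct, which practice should lift to about 75%.

Collect around 250 answers per game and load from everyone. Fit each person's logistic regression with task, load and their interaction. A game's cost is its solo log odds minus its combined log odds, where log odds are ln[p/(1−p)].

Confirm that baselines avoid ceiling and that individuals follow the group direction. If only leaves suffer again, examine timing and priority before claiming independence. The evidence for this arrangement is limited and may not transfer to older adults, so a pilot is worthwhile. Even losses in both games could reflect competition during encoding, so she should not attribute them to storage alone.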